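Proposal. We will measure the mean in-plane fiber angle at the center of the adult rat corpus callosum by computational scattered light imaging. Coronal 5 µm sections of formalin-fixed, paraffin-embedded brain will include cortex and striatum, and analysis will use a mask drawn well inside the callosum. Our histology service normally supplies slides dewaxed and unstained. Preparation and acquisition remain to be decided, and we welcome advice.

Review. Extracting wax changes the optical surroundings of fibers, and weak scattering signals can disappear as a result. That happens to gray matter orientations after xylene, probably because paraffin was providing contrast, and it is why cortex is best scanned in wax.

Your cortex and striatum may well come out noisy. None of their pixels falls inside the mask, though, and callosal white matter remains measurable after dewaxing, so the loss cannot affect your angle.

Take the service's normal slides. Clean the glass, image a complete rotation in 10–15° steps at one exposure, and correct with diffuser images. Then average the masked orientations, treating them as repeating every 180°.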